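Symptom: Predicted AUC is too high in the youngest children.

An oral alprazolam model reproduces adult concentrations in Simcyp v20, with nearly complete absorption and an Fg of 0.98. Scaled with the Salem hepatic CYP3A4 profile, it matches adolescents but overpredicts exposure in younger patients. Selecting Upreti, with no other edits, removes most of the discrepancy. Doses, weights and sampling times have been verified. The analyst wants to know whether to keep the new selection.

Diagnosis: An improvement like this can mislead when an oral drug is extensively metabolised in the gut wall. Version 20 couples Salem to a maturing intestinal CYP3A4 curve and Upreti to no intestinal ontogeny, so one selection alters two organs. For such drugs, the gut curve must be entered by hand and varied independently.

Here, however, Fg, the fraction escaping gut metabolism, is 0.98. Even doubling intestinal activity would lower AUC by only about 2%. The improvement can be attributed to the hepatic setting, and extra runs with different gut curves are unnecessary.

Action: Finish the ordinary comparison.

1. Calculate FE = predicted/observed for each child's AUC, Cmax and trough.
2. Calculate bias as 10^mean(log10 FE).
3. Calculate absolute average fold error as 10^mean(|log10 FE|). Up to 2 is acceptable, and up to 1.25 is good.
4. Regress FE on age, and keep Upreti if its error is lower and its slope is near zero.

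Reports on these profiles are mixed, so check the fit again before carrying this choice to another drug or age group.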